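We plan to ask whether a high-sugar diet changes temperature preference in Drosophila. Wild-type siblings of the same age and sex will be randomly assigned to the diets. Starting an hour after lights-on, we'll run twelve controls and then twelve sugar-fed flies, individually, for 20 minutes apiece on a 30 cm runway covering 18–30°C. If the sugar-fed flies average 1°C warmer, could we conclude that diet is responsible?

Best answer: Many readers will ask about genetic background, but randomly dividing siblings takes care of that.

Look instead at what your trial length does to the timetable. Whenever subjects pass through one instrument in turn, the minutes allotted to each determine how far apart the groups are measured. If the quantity has a daily rhythm, that separation can produce a difference all by itself.

Your sugar-fed flies will be tested at least four hours later, on average, than your controls. Flies choose warmer places later in the light period, so the bias runs in exactly the direction you describe. You couldn't tell how much of that degree, if any, came from sugar. Alternating diets would remove the systematic gap, though an all-day session would still add scatter.

You can also get rid of the all-day session. Waits of 20–30 minutes come from group assays. A fly by itself settles in about three minutes, and one reading then agrees closely with readings at 10–20 minutes, so tracking is unnecessary too. The support for this is modest and comes from wild-type flies, so if the diet makes yours sluggish, first compare 3, 10 and 20 minutes with about a dozen flies each. Otherwise, leave each fly for three minutes, read the temperature at its resting place, and alternate control and sugar-fed flies. With up to two minutes of handling each, all 24 fit within two hours in mid-afternoon.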